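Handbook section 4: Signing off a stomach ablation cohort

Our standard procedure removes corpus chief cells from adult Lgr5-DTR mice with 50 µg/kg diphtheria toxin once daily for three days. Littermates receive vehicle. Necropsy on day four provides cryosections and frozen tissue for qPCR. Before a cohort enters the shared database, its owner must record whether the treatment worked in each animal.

A tissue's Lgr5 signal is roughly its number of expressing cells times the transcripts in each. After chief cells die, surviving gland and isthmus cells appear to increase expression, which can cancel the entire expected fall.

1. Keep necropsy near 24 hours after the final injection, because chief cell markers start returning by the third day of recovery.
2. Stain for gastric intrinsic factor (GIF) with GSII lectin. GIF identifies chief cells, while double-positive cells need a separate tally because they may be transitional.
3. Count vertically sectioned glands from equivalent regions, since angle and location affect cell numbers.
4. Enter depletion as 1 − (the animal's GIF+ cells per gland ÷ the vehicle mean). No threshold is validated, so refine an initial 80–90% in a pilot.
5. Inspect the histology, because a cell can lose its marker without dying.
6. Never reject an animal on Lgr5 qPCR or in situ hybridization alone, as either can stay positive after successful killing.
7. Compare Lgr5 with GIF in your first cohort, because the supporting evidence is slim and other groups' experience is mixed.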